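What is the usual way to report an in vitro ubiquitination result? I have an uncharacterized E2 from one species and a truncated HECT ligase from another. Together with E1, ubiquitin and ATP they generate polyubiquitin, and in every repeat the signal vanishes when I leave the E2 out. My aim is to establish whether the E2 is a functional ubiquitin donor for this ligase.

Calling it a donor now would confuse needing a protein with needing its chemistry, however many repeats agree. Even a noncatalytic E2 variant can prompt polyubiquitin formation by a HUWE1 fragment, though nobody knows how general this is.

First demonstrate, without ligase, an E2–ubiquitin band that appears under nonreducing conditions and vanishes upon reduction. Then repeat your assay alongside an equally concentrated, properly folded, unchargeable version of the E2, made by mutating its active cysteine to alanine. Report transfer only if the wild type loads and the mutant fails to support polyubiquitin formation.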